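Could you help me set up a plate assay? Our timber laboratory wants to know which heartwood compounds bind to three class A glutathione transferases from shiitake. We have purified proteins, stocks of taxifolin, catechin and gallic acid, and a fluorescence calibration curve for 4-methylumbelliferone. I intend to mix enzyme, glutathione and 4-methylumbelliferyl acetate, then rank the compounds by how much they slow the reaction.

Plan to rank them with glutathione left out. Enzymes of this class can turn over your ester slowly on their own, and glutathione, although it stimulates some, can erase the signal from others. The evidence comes from very few fungi, so check your proteins first.

1. Test 2 µM enzyme with 200 µM ester in 30 mM Tris-HCl, pH 8.0, at zero and 5 mM glutathione. Follow emission at 460 nm for an hour, exciting at 355 nm.

2. Judge each condition separately against a matching enzyme-free blank. Without glutathione, expect only a few to a few tens of micromolar product. Confirm that it exceeds the enzyme concentration and that a mock purification is inactive.

3. In glutathione-free reactions, vary ester (S) up to 500 µM and compound (I) up to 10 mM, solubility permitting. Repeat your calibration with each compound to catch quenching.

4. Compare competitive inhibition, v = Vmax·S/[Km(1 + I/Ki) + S], with noncompetitive inhibition, v = Vmax·S/[(1 + I/Ki)(Km + S)]. Rank by Ki from the better fit, lowest first.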